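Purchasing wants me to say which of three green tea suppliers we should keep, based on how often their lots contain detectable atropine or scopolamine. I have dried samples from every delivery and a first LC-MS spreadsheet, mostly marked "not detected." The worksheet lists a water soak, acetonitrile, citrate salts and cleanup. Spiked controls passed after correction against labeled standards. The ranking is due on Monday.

I cannot rank anyone until I trust those negatives. The soak may have pushed small peaks below detection, probably by holding the protonated alkaloids in the discarded water. Labeled standards would be lost too, so passing controls do not reassure me. I will shake spiked tea in acetonitrile alone for 30 minutes and compare raw responses against soaked portions given equal acetonitrile. Unless soaking holds up, I will rerun the deliveries dry. Evidence beyond spikes is lacking, so I will also check contaminated material against acidified aqueous methanol before advising purchasing.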